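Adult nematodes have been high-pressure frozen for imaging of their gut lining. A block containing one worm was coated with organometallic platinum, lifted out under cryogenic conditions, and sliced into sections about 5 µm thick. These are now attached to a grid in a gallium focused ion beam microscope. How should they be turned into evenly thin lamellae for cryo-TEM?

Usually one polishes the leading face and then coats it, but thickness streaks persist even at low current. Consider their likely origin. Slicing exposes bare tops. The polishing beam enters there, so top irregularities become face grooves, then coating gaps, then streaks. Protection must therefore precede polishing.

Cap the tops with organometallic platinum for about 20 seconds, polish the faces through that cap at 1 nA, and coat them for about 60 seconds before thinning. Results differ between labs, so check one lamella by cryo-TEM for unbroken platinum and minimal streaking.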